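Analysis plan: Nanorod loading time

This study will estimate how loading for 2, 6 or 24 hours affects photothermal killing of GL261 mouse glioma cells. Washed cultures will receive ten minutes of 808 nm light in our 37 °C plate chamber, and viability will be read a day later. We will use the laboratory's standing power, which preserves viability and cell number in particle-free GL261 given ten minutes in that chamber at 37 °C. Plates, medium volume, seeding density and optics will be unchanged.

The standing power will be adopted without further titration. A new power series is needed when a setting chosen at room temperature is moved to 37 °C, because the beam alone then harms some mouse glioma cultures. Here the setting already rests on the same line, chamber, temperature and exposure time that the study will use.

Each plate will carry untreated wells, routine laser-only wells, and both irradiated and unirradiated wells for each loading time. Loading will be staggered so that all groups are irradiated in one session.

After blank subtraction, survival for each loading time will be calculated as the mean signal from irradiated, loaded wells divided by that from their unirradiated, loaded partners. Laser-only and nanorod-only viability will be reported relative to untreated wells.

Replicate wells will be averaged, and independent culture runs will be the unit of analysis. Loading times will be compared by analysis of variance with run as a block, and differences will be reported with 95% confidence intervals. Work will begin directly with the loading-time comparison at the standing power.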